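Lysozyme, a wall-digesting enzyme, can make bacteria round up and burst without finishing its job. Sheltered scraps of wall probably survive, tying unwanted proteins into particles that contaminate purified envelope complexes. Digesting after detergent has exposed the wall gives cleaner preparations. Signs that an enzyme has acted somewhere do not show that it has reached everywhere.

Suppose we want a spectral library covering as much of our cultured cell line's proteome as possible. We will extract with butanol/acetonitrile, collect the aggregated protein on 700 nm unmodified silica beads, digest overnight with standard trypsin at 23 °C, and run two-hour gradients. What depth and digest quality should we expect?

Here too, an enzyme must work on packed material, so it may finish the surface and leave the interior. Trypsin corresponds to lysozyme, and the aggregate to the sheltered wall. Poor access is an untested explanation here, and the symptom differs: the library will have gaps, rather than contaminants.

Expect a fifth to a quarter fewer proteins than with rapid digestion at 60 °C. Also expect fewer missed cleavages, since that score describes only the peptides recovered and ignores anything left on the beads. Prepare libraries as follows.

1. Resuspend beads carrying 100 µg of protein in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide.
2. Add heat-stable rapid trypsin at 1:10 enzyme to protein.
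3. Shake at 1,000 rpm and 60 °C for 40 minutes.
4. Recover the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.
5. Judge the digest by identifications and sequence coverage before missed cleavages.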